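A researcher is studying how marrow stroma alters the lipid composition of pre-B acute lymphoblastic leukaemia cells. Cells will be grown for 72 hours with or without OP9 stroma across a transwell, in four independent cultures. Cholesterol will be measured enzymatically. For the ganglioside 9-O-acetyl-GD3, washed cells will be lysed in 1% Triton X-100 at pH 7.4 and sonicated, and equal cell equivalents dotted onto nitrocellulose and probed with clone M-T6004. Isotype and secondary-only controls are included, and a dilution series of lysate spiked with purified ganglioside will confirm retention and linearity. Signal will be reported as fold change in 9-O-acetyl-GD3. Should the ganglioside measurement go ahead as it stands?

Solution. The quantity to be reported is one particular lipid, whereas the quantity measured is antibody binding to unfractionated lysate. The task is to decide whether the second can stand for the first.

Start with the handling. The 9-O-acetyl ester is lost in alkali, but brief lysis at pH 7.4 should largely preserve it and treats both arms alike. Triton can impair binding to nitrocellulose, but the spiked dilution series tests retention and linearity in the relevant matrix. Contamination by OP9 cells is prevented by the transwell, and washing removes loose stromal material. Any shed lipid that the leukaemia cells incorporate is legitimately part of their altered composition. None of these requires a change.

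Next consider what the antibody sees. M-T6004 recognises a carbohydrate, the O-acetylated disialyl group known as CD60b, and the ceramide is not what defines that epitope. The same terminal sugars can occur on glycoproteins and on related gangliosides. A Triton lysate contains those glycoproteins, nitrocellulose retains them efficiently, and a dot superimposes every carrier. Stroma could plausibly change glycoprotein expression or sialic acid acetylation, raising the signal while the lipid stays constant. Equally, a steady protein contribution could flatten a real lipid change.

The planned controls cannot distinguish these cases. Isotype and secondary-only dots detect nonspecific sticking, whereas this binding would be specific. The spike proves that the ganglioside can be detected, without showing what produces the endogenous signal. Even alkali or esterase treatment would erase the epitope on both kinds of carrier.

The measurement should therefore be changed before it goes ahead. Extract lipids from equal cell numbers with chloroform and methanol, omitting any alkaline step, separate them by thin-layer chromatography, and overlay with the same antibody, quantifying the band that migrates with the purified standard. How much glycoprotein contributes in these cells is unknown, so interference remains a risk, but it is quite clear that the lysate dots alone could not justify a fold change assigned to 9-O-acetyl-GD3.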